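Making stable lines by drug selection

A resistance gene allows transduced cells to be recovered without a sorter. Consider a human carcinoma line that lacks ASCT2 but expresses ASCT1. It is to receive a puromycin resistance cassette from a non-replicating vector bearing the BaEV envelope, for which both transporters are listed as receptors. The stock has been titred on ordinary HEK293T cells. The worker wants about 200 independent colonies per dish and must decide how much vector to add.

Doubling the usual dose may leave the dishes nearly empty. The stated titre mostly reflects ASCT2, and human ASCT1 alone can give a thousandfold lower entry, even though it supports strong cell fusion. Use a VSV-G vector if possible. Otherwise, test several doses on the actual line, alongside receptor-free and no-vector controls. Divide the background-subtracted colony count by plating efficiency and vector volume to obtain the effective titre, and plan from that. The size of the gap rests on limited HEK293T evidence, so your own count should decide the dose.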